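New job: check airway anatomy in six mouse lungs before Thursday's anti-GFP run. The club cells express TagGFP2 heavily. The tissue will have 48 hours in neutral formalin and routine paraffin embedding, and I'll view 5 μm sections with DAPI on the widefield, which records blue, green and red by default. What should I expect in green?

I'm inclined to say nothing, but that judges a signal by how rough its treatment sounds. The small feature that gets detected can fare much better than the specimen. Formalin kills bacteria, for instance, yet polyclonal antibodies can still recognise their capsule, and fixation probably even holds a loose capsule in place.

My equivalent is the share of TagGFP2 that still fluoresces. I expect dimming, but heavily loaded club cells may well show. If I dismissed their glow as background, I'd discard the map that Thursday's run is meant to produce.

Strongly expressed TagGFP2 can stay visible after this schedule, so I'll read the green channel properly. I'll dewax, rehydrate, mount in aqueous DAPI antifade without retrieval, and image promptly. Real signal should follow cell outlines and beat a reporter-negative lung at the same exposure, while anything also glowing red is probably autofluorescence. Not every lab sees reporters survive. I'll test a known expressing lung against its immunostained neighbour, and hold adjacent sections for any dim or empty fields.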